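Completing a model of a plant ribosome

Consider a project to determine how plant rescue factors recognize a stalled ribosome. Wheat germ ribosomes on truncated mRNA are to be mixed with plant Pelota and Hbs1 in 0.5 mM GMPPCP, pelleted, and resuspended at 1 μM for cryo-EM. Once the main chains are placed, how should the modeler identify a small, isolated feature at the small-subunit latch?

The candidates should come from the whole preparation, because the final buffer can hide a plausible ligand. Rabbit ribosomes prepared this way with human Pelota and Hbs1l can show density resembling GMPPCP between h18, h34 and uS3. That observation is anecdotal, and whether plant complexes behave likewise is unknown, but checking costs little.

First account for Pelota's β3′-β4′ loop in the channel. List each reagent at the highest concentration it reached, and try GMPPCP in the remaining compact density before borrowing the Hbs1 N-terminal domain from yeast. Reserve homology for density that resembles a fold or joins a modeled chain.

Shape alone may not distinguish GMPPCP from a co-purified nucleotide. Where vacant-channel maps with and without the reagent exist, compare them at equal resolution and with identical bound factors, so that lost protein cannot explain a difference.

A poor fit, or density that persists without GMPPCP, calls for other candidates or an unmodeled site. Otherwise, report a probable reconstitution artifact, state the 0.5 mM assembly concentration, and give it no role in plant ribosome rescue.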